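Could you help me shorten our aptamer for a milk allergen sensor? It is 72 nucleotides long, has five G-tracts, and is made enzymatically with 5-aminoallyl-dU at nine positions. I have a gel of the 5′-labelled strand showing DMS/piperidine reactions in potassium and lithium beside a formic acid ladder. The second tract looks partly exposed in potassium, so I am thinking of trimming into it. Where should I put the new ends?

Recheck the band assignments before trimming, because your nine modified residues should give bands in both chemistries. The apparently exposed guanine could be an aminoallyl-dU next to a fully protected tract. Each such band counted as G also moves later DMS assignments one guanine toward the 3′ end, so you could remove part of the core.

First, list every A, G and aminoallyl-dU, and fit that list to the ladder, starting from an unmistakable cluster. Then fit the lithium DMS lane to G plus aminoallyl-dU, letting the sequence tell you which is which.

Next, subtract background and divide each band by its lane total. Calculate 1 − (potassium / lithium) for the guanines alone. Place your new ends outside the protected tracts, and test the shortened strands for binding.

This cleavage is only thinly documented, and I cannot predict how dark the bands will be. If the second tract stays ambiguous, probe a copy made with thymine and see which bands drop out of the pattern.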